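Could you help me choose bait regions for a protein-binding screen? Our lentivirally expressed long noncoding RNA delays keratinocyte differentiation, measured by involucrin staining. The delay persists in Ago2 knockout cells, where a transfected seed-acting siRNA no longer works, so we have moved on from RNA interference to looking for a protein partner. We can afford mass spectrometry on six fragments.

Before choosing baits, express two known seed-acting shRNAs and a scrambled hairpin from your lentiviral backbone in both genotypes, matching selection and timing and checking expression. Ago2 loss can disable transfected siRNAs while sparing expressed hairpins, so your screen rests on an untested exclusion. Compare each hairpin with scrambled within its genotype. If both lose activity in the knockout while your RNA still delays differentiation, proceed with six overlapping baits. If they remain active, RNA interference is still possible, so remove more Argonautes and retest first. Reports of this mismatch are mixed, so check it in your keratinocytes.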